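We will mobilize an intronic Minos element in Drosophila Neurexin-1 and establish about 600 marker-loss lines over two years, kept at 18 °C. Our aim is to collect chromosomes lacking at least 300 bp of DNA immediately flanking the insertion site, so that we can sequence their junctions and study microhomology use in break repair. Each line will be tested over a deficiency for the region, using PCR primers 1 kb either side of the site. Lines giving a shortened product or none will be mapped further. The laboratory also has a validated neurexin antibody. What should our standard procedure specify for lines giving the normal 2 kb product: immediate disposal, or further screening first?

The concern with discarding these lines is that a qualifying deletion might still give a 2 kb band, so the ways that could happen deserve examination. A loss of 300 bp between the primers gives a product of about 1.7 kb, easily distinguished on an ordinary gel. A larger loss that removes either primer site gives no product. Both outcomes are already retained for mapping.

The strongest rival source of a normal band is an intact copy of the locus. In a balanced heterozygote, that copy would conceal every deletion extending past a primer. Testing over a deficiency for the region removes it, so the product reports on the excision chromosome itself. A tandem duplication supplying another template would require an unusual additional rearrangement, and is no basis for a routine procedure.

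A deletion could also be offset by filler DNA or a retained piece of Minos. Such compound junctions are possible, but the inserted sequence would have to match the loss of at least 300 bp closely enough to escape notice on the gel. That coincidence should affect only a small fraction of an already uncommon class. Normal bands will overwhelmingly represent restored sites, transposon footprints or small changes below the stated threshold. Those may involve microhomology, but they are outside the collection being built.

The antibody does not improve the classification. A qualifying intronic deletion may leave neurexin expression untouched, while altered staining would not establish that flanking DNA is missing. It would be relevant to a search for loss-of-function alleles, whereas this target is defined by the very DNA that the PCR measures. Holding hundreds of lines for further tests would cost considerable labour, even at 18 °C, for almost no additional junctions.

Specify immediate disposal of lines giving the normal 2 kb product over the deficiency, with no further screening. I am highly confident that this will lose few, if any, of the deletions you want.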